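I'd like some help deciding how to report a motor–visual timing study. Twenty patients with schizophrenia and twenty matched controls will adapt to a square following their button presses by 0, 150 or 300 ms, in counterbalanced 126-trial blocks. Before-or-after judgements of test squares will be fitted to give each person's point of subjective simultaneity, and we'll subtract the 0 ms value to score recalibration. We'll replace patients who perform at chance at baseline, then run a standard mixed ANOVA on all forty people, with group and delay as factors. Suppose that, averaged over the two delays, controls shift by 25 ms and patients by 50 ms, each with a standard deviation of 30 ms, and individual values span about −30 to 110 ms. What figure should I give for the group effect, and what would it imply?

With twenty per group, I first wonder whether a few extreme scores could drive the difference. However, −30 ms is about 1.8 standard deviations below the control mean, and 110 ms is two above the patient mean, which is ordinary for forty people. Removing a patient at 110 ms would lower that mean by only about 3 ms, against a 25 ms gap, so I see no reason to abandon the ANOVA.

Replacing patients who perform at chance is reasonable because their simultaneity points cannot be estimated. It limits the conclusion to patients able to do the task, so I would state how many were replaced.

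The group effect compares scores averaged over the two delays. Its standard error is 30 × √(2/20), or 9.5 ms, giving t(38) = 2.64.

I would report 25 ms more recalibration in patients (95% CI about 6 to 44 ms), F(1, 38) = 6.94, p ≈ 0.012, partial η² ≈ 0.15 and d ≈ 0.83. This implies that patients adjust their perceived motor–visual timing more than controls, although the size is imprecise and the groups overlap considerably. Whether the difference grows with delay requires the interaction, which these averages cannot supply.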